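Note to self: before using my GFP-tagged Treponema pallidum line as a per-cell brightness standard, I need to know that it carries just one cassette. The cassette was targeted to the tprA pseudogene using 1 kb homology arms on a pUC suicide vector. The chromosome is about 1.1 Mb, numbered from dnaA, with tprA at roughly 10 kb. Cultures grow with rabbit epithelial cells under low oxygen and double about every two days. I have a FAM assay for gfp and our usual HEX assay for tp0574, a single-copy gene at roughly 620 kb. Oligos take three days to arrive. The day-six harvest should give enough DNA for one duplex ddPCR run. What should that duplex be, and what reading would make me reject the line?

The convenient duplex is gfp against tp0574, with one cassette expected to give a ratio of one. That assumes the two loci are equally abundant in the harvested DNA, so look at where they sit.

The cassette is about 10 kb from dnaA, and therefore probably beside the replication origin. On a circular 1.1 Mb chromosome, 620 kb is close to the terminus. A cell partway through replication has copied the cassette but not tp0574, so a correct line could read above one.

Does a two-day doubling time make that negligible? Only if replication occupies a small part of the cycle, and slow growth does not guarantee fast forks. If copying takes half the doubling time, the ratio would be about 1.4, and if it takes the whole cycle, it would approach two. With only one run, you could not distinguish that from extra cassettes. A reference beside tprA removes the ambiguity, and the oligos can arrive three days before harvest.

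That reference must lie outside the homology arms, since an integrated vector would duplicate those along with the insert. Rabbit DNA is less troubling, because specific assays should ignore it and it does not enter the ratio. Leftover suicide plasmid could add gfp, but it cannot replicate here and should have been diluted during selection and passage.

Tandem cassettes need more care. Two copies on one DNA fragment enter the same droplet and count as one, hiding exactly what you want to detect. Cutting between them solves this.

Order a HEX assay now for unique chromosomal sequence a few kilobases from tprA, beyond the arms, and duplex it with the FAM gfp assay. As the one precaution, digest the DNA with an enzyme that cuts within the cassette but outside both amplicons. Accept a gfp-to-reference ratio of roughly 0.8 to 1.2, and reject the line as a standard if the confidence interval lies outside that range. A value near two suggests duplication, while a low value suggests cells lacking the cassette. I cannot predict how large the replication bias would be, but I am confident that this pairing avoids it.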